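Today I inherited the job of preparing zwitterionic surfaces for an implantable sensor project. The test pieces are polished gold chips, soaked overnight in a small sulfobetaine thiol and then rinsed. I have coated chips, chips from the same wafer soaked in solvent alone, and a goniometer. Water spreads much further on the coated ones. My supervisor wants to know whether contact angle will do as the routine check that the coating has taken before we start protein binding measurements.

Use the contact angle as the routine check, and read a large, uniform drop as evidence that the coating has taken. That is what I will tell my supervisor.

I would distrust excellent wetting if we were growing polymer chains from a hydrogel with nothing to limit their length. Such a brush can become micrometres thick and roughen the gel, and it can then attract more fibrosis than the bare material while wetting perfectly. Our coating, however, is a small thiol that binds to gold. It does not polymerize, and assembly stops at about one molecular layer that follows the polished surface. There is no chain growth to restrain, so sacrificial initiator has no role and I have no reason to add a roughness screen.

My procedure will be the ordinary one.

1. I will rinse coated and control chips identically, finish with pure water and dry them under nitrogen, since leftover solute can change how a drop spreads.
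2. I will measure promptly and at the same interval after drying, because gold picks up contaminants from the air.
3. I will place 2 µL water drops on three separate spots per chip, using at least three chips from each group, and photograph each drop after the same delay.
4. I will average the readings within each chip, then compare the groups. Drops too flat to fit will be recorded as below the measuring limit.
5. I will pass batches whose angles are consistently far below those of the controls. If wetting is patchy or unchanged, I will check the cleaning procedure and repeat the coating with fresh thiol solution.
6. I will send passing chips on to the protein binding measurements along with their controls.

This answers the question of whether we coated the gold. How tissue responds to the finished sensor will need its own test later.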